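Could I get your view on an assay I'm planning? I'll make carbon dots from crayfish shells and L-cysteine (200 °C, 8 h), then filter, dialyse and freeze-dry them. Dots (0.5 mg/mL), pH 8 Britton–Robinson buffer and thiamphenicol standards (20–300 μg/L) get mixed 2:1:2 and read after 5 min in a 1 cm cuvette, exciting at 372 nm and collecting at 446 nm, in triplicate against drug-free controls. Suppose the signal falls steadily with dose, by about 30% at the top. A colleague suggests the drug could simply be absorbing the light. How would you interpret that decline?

For absorption to explain this, the drug would have to take out light at 372 or 446 nm, so let me work out how much. In a 1 cm cuvette, a 30% loss needs the absorbances at those two wavelengths to add up to roughly 0.3. Your top standard is diluted to 120 μg/L by the mixing, and at 356 g/mol that is about 0.34 μM. Even a strong dye, with a molar absorptivity of 100,000, would give only about 0.03 at that concentration. Thiamphenicol is colourless and absorbs mainly below 300 nm, so its contribution at your wavelengths will be far smaller still. The dots may absorb appreciably at 372 nm, but they are at the same concentration in the drug-free controls, so that cancels in the ratio.

An inner filter effect from the drug is therefore orders of magnitude too small. I would read the decline as real, dose-dependent quenching of the dots by thiamphenicol, and use it to build your calibration curve.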